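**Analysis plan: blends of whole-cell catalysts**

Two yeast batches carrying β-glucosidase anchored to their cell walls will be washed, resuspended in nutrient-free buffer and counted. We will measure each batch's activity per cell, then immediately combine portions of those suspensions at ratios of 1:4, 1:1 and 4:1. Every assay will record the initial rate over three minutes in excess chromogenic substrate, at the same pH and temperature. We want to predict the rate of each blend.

Multiply each batch's activity per cell by the number of its cells added, and sum the products: predicted rate = a₁N₁ + a₂N₂.

Such scaling can fail when cultures grow to different densities while making their enzyme. Secreted amylase in Bacillus and Paenibacillus, for example, is not proportional to final count, so a monoculture's per-cell value transfers badly to a coculture.

Our cells already carry their enzyme, and three minutes in buffer allows no appreciable growth or further production. Taking twice as many cells from a suspension delivers twice as much enzyme. With substrate in excess, it also doubles that batch's contribution to the initial rate.

For each batch, we will subtract the blank from the initial slope and divide by the number of cells assayed to obtain a. We will calculate N from the suspension's count and the volume dispensed, and carry counting and assay uncertainty through to the prediction. All three blends will be predicted by cell count, using the values from the same washed batches.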